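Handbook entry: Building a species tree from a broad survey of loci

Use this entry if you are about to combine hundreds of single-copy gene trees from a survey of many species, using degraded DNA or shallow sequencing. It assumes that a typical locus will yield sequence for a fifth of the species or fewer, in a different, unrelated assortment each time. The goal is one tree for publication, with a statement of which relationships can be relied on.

Recovering a fifth of the species means that at least 80% are absent per gene, which changes the choice of program. Hybrid weighted ASTRAL, the normal favorite, surpasses ASTRAL-III in simulations with 20–60% randomly absent but is overtaken at 80%. The reason has not been identified.

1. **Measure the gaps.** For each gene, calculate 1 − (species present ÷ total species). Continue if the typical value is roughly 0.8 or higher. For scattered gaps up to about 0.6, use hybrid weighted ASTRAL, and between those values compare it with ASTRAL-III.

2. **Look at their pattern.** If the species present are confined to clades, prefer support-weighted ASTRID, with weighted ASTRAL as a comparison. The remaining steps are for scattered gaps.

3. **Collect the original gene trees.** Avoid copies annotated by IQ-TREE, because annotation resolves polytomies and can hand false branches to unweighted programs.

4. **Run Asteroid, unweighted ASTER and ASTRAL-III on that file.** This is the most important step. With more than 90% missing, ASTRAL-III alone can lose around three branches in ten, largely because good splits never enter its search. Asteroid is usually more accurate on such data, with ASTER next.

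5. **Compare the topologies.** If all three are the same, report that tree and stop.

6. **If they differ, widen the search.** Rerun ASTRAL-III with the same gene trees, adding `-e asteroid.tre` so that it can also consider Asteroid's splits.

7. **Compare the two ASTRAL-III quartet scores.** An increase shows that the first search was too restricted, so use the second tree in that case.

8. **Describe any remaining conflicts as uncertain.** Do this whether or not the score increased, so that readers can see which clades depend on the program.

If time or computing limits rule out the comparison, run Asteroid and report its tree.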